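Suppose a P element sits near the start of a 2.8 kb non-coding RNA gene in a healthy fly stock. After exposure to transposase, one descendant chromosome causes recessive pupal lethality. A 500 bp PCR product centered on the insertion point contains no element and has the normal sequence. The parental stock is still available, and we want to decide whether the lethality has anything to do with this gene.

The appropriate test follows from the chromosome's history. It began with the parent's polymorphisms, was cut by transposase and was then repaired. Damage often adjoins the cut, but an indel of a few bases can also lie 1–2 kb from a restored site. Such cases are thinly documented, and their origin in repair is inferred.

A centered read of length L detects a change at distance d only if d is less than L/2. Here L/2 is 250 bp, so a chromosome altered 1,500 bp away gives the same read as an undamaged one. **We must therefore examine the whole transcript and promoter, with at least 2 kb on each side of the site.** Overlapping amplicons totaling roughly 5 kb will do this.

The remaining steps follow in turn.

1. Balanced adults also contribute a normal copy of the gene, so we extract DNA from nonfluorescent embryos of a GFP-balanced stock.
2. Losing four bases changes an 800 bp product by only 0.5 percent, which an ordinary gel cannot show, so we sequence every product.
3. Differences from the assembly equal inherited variants plus new mutations. We subtract the inherited ones by sequencing the parent, the background strain and other alleles.
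4. Small non-coding changes can disrupt function, so we retain every unique difference. PCR can introduce errors, so we confirm each independently.
5. A new change may be harmless, so we test complementation with a spanning deficiency, independent alleles and neighboring mutants. Failure with the deficiency and alleles implicates the locus, while complementation of the deficiency suggests another location.
6. No maximum distance is established, so we enlarge the window if the lethality maps here without a sequence change.
7. Neighbors could be affected, so we measure their expression with the target's and confirm the gene by transgenic rescue. Normal expression cannot exclude an indel, nor can rescue prove one causal.

Until this is done, we can record only an absent element, an intact site, unread flanks and an undetermined cause.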